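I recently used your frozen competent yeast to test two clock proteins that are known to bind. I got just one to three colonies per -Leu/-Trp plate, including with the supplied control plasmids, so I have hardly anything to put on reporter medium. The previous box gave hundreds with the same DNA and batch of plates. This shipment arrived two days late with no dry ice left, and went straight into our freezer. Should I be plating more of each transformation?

Plating more is only a stopgap, because the cells most likely thawed in transit and need replacing. Thawing and refreezing sharply reduces competence, and the failure of the control plasmids, with DNA and plates that worked before, points to the cells. Send us the order and lot numbers, your colony counts and a note that the box arrived two days late without dry ice, and ask for a replacement.

If you want to try meanwhile, use the upper end of the recommended DNA amount, let the cells recover in YPDA for 60 to 90 minutes at 30 °C, then pellet them, resuspend in sterile saline and plate everything. Transforming one plasmid at a time also helps, since co-transformation is much less efficient.

The colonies you already have are worth keeping, as a clear positive needs only a few. Restreak each on -Leu/-Trp, grow for two to three days, and test on reporter medium alongside the positive and negative controls. Treat a positive as preliminary until you have three independent colonies per pair and empty-vector controls. If they are negative or mixed, score 50 to 100 individually against equal numbers of controls once you have good cells, since a real pair may activate the reporters in only a minority of colonies.

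If you can't wait for new cells, streak some from this box on YPDA and make your own from a healthy colony, since the survivors' descendants should transform normally. Grow a culture to an OD600 of 0.4 to 0.6 and use the standard lithium acetate and PEG method, with freshly boiled carrier DNA, about 200 to 500 ng of each plasmid and 15 to 30 minutes at 42 °C.

When the replacement arrives, check that dry ice remains, store it at -80 °C straight away, and run the control plasmids with your first transformation. If those cells also do poorly, make fresh PEG solution and check the bath temperature.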